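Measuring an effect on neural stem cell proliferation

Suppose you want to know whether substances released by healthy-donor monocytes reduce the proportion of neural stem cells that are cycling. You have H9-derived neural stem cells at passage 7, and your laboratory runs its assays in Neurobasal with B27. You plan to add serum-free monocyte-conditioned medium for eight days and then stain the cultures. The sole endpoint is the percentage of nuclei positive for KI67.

The usual medium is suitable for this experiment. The choice of base becomes a concern when the question is differentiation. In at least one human embryonic stem cell-derived neural stem cell line, monocyte-conditioned medium raises the early markers DCX and A2B5 in KnockOut DMEM/F-12 with B27 but leaves them flat in Neurobasal with B27. Your endpoint, however, is KI67, which falls in either base. Proceed as follows.

1. Suspend CD14+ monocytes at 2 × 10^5 cells per 200 µl in serum-free conditioning medium. A suitable recipe is KnockOut DMEM/F-12 with 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic, without added EGF or FGF2. Avoid RPMI with 10% serum, which gives no monocyte-specific response.

2. Incubate for 48 hours, alongside the same medium without cells. This control separates the monocytes' contribution from that of the incubated medium itself.

3. Collect both media, spin out any cells and check that the monocytes are viable.

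4. Plate the neural stem cells at equal density in replicate wells, using your normal Neurobasal with B27.

5. Add conditioned medium at 5%, 12.5% and 25%, with matching proportions of cell-free medium in the control wells.

6. Replace 80% of the medium on day 4, maintaining each treatment concentration.

7. Fix on day 8 and stain for KI67 with a nuclear counterstain. Record positive and total nuclei, since the total helps to reveal substantial cell loss.

8. For each well, divide positive nuclei by total nuclei and multiply by 100. Compare each dose with its own control.

A lower percentage in treated wells means that a smaller share of the cells is cycling, which is exactly what you set out to measure. Keep the neural stem cells in Neurobasal with B27 and run the experiment as planned.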